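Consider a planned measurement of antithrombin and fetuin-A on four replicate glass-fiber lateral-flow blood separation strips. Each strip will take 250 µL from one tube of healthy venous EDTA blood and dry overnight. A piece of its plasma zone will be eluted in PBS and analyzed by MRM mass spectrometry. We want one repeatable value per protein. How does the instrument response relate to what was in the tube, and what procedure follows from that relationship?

The usual approach cuts a fixed area near the red cells and assumes that area fixes the amount of plasma recovered, which it does not. Write a protein's response as

R = k × c × A × y × s,

where k is assay sensitivity, c is concentration, A is area, y is average yield at that position, and s is a strip-wide factor.

On the one design where y is established, it is nearly twice as high in the first 5 mm as over the next 15 mm. We therefore hold A and y steady by cutting one 1.5 × 1.7 cm piece, about 5 to 20 mm from the red cells.

That leaves s, which moves proteins together and whose link to the gradient is unproven. Total protein T carries the same factor, so s cancels in R/T. Multiplying by the mean across strips restores the scale:

R′ = R × mean(T) ÷ T.

A strip whose total is 1.25 times the mean is thus multiplied by 0.8. For well-measured proteins, replicate variation drops by more than half, to near that of liquid plasma. Cancellation is not established for the first band, so exclude it and report R′ from the fixed piece.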